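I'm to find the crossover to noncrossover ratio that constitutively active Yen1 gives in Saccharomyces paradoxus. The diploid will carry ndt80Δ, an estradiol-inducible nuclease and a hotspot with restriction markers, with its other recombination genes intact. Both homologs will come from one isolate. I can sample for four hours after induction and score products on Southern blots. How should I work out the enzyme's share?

Divergence between homologs is the obvious worry in a wild yeast, but mine share an origin. I'm less sure about an arrest that stops the cells advancing without stopping their supply of fresh substrate. That leaves a growing background, and subtracting it only works if the treatment leaves it alone. If the treatment consumes its precursors, I subtract products that the treated sample never made.

In S. cerevisiae, ndt80Δ cells keep breaking their DNA and making noncrossovers. Induced Yen1 probably cuts young intermediates headed that way, and it looks crossover-specific despite resolving accumulated junctions about evenly. I can only suspect the same in paradoxus, so I'll first see whether uninduced noncrossovers climb during arrest.

If they do, I need to let junctions form normally, then end breakage before inducing. I'll try Rec104-FRB in an anchor-away background, so that rapamycin pulls this break-forming protein out of the nucleus. My starting conditions will be 1 µg/mL when 80–85% of cells are fully synapsed, followed by an hour's wait, though this species needs its own pilot. With rapamycin alone, junctions and both products should level off. Only then will I add estradiol, and divide the crossovers gained by the noncrossovers gained within that culture.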